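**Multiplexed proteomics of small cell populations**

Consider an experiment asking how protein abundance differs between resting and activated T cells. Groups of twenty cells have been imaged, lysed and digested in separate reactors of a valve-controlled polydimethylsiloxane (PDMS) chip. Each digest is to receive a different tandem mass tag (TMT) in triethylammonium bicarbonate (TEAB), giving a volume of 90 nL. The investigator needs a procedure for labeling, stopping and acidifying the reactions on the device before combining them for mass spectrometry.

The conventional procedure ends labeling with hydroxylamine and then adds formic acid. Although suitable in tubes, this sequence can fill PDMS channels with bubbles and darken them, suggesting damage to the polymer. The bubbles can displace sample and obstruct flow. Carbon dioxide from acidified TEAB seems an obvious explanation, yet replacing hydroxylamine with Tris avoids the problem with TEAB still present. The quencher should therefore be changed before the buffer or pressure.

Before loading cells, coat the channels with 0.01% dodecyl maltoside for one hour, rinse and dry. Avoid albumin, which competes for TMT and can cut identifications severely. Leave protease inhibitors out of one-pot digests because they impede cleavage. Then proceed as follows.

1. Label for one hour with TMT freshly prepared in 10% acetonitrile and 100 mM TEAB. Neat acetonitrile escapes quickly through PDMS.
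2. Add 200 mM Tris at pH 8 to about 50 mM. The required volume is current volume × target concentration / (stock concentration − target concentration), or 30 nL here.
3. Shake for one hour while the primary amine of Tris consumes the remaining reagent. Mixing may itself take 20 minutes, so the familiar 15-minute quench is too short.
4. Add 120 nL of 10% formic acid, giving 5% in 240 nL. With an acid-cleavable surfactant, incubate for 55 minutes at 40 °C. Other samples may need less time.
5. Combine the reactions and desalt on C18.

Validate the procedure by photographing a blank device after every addition. Its chambers should be as clear after acidification as after labeling. If they are not, omit the quencher and TEAB in turn. Test the quench by adding unlabeled peptide after step 3, increasing time or concentration if it becomes tagged. Finally, search with TMT as a variable modification, distinguishing complete from partial labeling.

These checks matter because the incompatibility is known only qualitatively, from one platform. Its mechanism is unproven, and the Tris conditions may not be optimal.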